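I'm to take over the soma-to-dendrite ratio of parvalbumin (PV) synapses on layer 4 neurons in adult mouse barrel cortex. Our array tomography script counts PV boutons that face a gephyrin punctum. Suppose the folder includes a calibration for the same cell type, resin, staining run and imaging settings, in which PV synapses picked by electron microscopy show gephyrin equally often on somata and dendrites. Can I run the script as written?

My worry with a gephyrin rule would be unequal losses. In barrel cortex arrays, it ordinarily drops a fifth to a third of PV synapses on somata against roughly a tenth on dendrites, pulling the ratio down. But this calibration identifies synapses independently of gephyrin, under my exact conditions, and coverage is equal. If I detect the same fraction above and below the division line, that fraction cancels. Since the ratio is all I owe, I'll run the script unchanged and file the calibration with the result.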